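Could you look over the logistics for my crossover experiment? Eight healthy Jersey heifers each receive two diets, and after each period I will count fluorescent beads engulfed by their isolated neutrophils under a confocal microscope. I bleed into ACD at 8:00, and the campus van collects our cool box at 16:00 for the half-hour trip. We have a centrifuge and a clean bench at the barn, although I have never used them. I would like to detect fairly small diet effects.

Use that barn centrifuge, and begin isolating by 11:00 in both periods. Then take the cells straight on to the assay. Waiting for the van ages the blood over eight hours, and neither cold nor ACD stops neutrophil apoptosis. Expect roughly a fifth of the cells to be dying or dead by six hours. A crossover cannot restore them. Record delays and match them across diets. Support for three hours is limited, so rehearse with paired tubes, processed immediately and at your longest delay, scoring cells negative for both annexin V and propidium iodide as viable.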